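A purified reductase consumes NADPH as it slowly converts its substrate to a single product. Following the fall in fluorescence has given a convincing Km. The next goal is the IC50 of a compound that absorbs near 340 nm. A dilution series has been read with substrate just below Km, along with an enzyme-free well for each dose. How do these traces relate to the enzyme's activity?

Fluorescence falls at cv + d, where v is the enzymatic rate, c the signal per unit NADPH and d the background loss. Subtracting a blank leaves cv + (d − d_blank).

In the Km experiment, cv dominated. Low substrate and inhibition now shrink v while quenching shrinks c, so blanks can outrun reactions. Recalibration divides by a positive c, leaving negative rates negative.

Product has essentially no background. Stop the reactions while formation is linear, quantify product by chromatography and mass spectrometry, and fit v = [product]/time against dose.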